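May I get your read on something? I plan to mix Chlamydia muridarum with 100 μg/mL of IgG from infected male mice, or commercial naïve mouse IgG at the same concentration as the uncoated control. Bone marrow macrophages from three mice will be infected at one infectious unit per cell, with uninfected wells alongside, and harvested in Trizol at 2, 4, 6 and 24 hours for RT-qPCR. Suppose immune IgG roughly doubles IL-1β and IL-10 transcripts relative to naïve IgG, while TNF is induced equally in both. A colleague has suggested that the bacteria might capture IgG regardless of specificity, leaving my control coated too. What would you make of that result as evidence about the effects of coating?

I'll start with the amounts. IgG at 100 μg/mL is about 0.7 μM, or 4 × 10^14 molecules per mL. An elementary body about 0.3 μm across has room for a few thousand, so even 10^8 particles per mL would offer only roughly 10^11 to 10^12 sites. If around 1% of the immune IgG recognizes the surface, that gives about 7 nM, or 4 × 10^12 molecules per mL, enough for substantial coating without running out.

Could naïve IgG do likewise? That would take something like protein A or G, and C. muridarum has no established equivalent. Weak sticking, with an illustrative dissociation constant of 100 μM, would fill under 1% of sites. Any such coating would also tend to make the groups more alike, shrinking the contrast. It would not readily explain a doubling.

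I also wonder whether free IgG could swamp the Fc receptors. It can occupy much of the high-affinity FcγRI, but it does so in both groups, and a coated particle binds multivalently and can still engage the lower-affinity receptors.

Finally, the two IgGs come from different sources, so endotoxin or aggregates could differ. However, enough endotoxin to double IL-1β and IL-10 would probably move TNF too. One infectious unit per cell is unlikely to hold TNF at its ceiling throughout the time course, so equal induction argues against that explanation. Wells with each IgG alone would be a cheap confirmation.

I would read the result as reasonable evidence that coating with immune IgG raises IL-1β and IL-10 transcripts about twofold without a detectable change in TNF, and I would keep naïve IgG as the control. Your colleague's concern doesn't overturn that. Whether the effect comes from Fc receptor signalling or altered uptake remains open, as does whether more mature IL-1β is secreted.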